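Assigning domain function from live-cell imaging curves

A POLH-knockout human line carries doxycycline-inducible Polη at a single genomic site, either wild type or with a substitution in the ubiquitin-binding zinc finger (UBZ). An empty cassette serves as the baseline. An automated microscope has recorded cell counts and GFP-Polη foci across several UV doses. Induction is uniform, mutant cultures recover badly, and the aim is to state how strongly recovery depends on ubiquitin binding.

Remove the UBZ a second way before interpreting the curves, by integrating residues 1–511 with a C-terminal nuclear localization signal. This fragment can rescue considerably where point mutants accumulate poorly on chromatin and fail. Uniform induction cannot reveal that difference.

Add full-length Polη mutated in PIP2, a PCNA-binding box absent from the fragment. To uncover redundancy, also compare a full-length PIP1/PIP2/PIP3 mutant with the fragment mutated in PIP1 and PIP3. Weaker rescue by the latter supports a UBZ role.

Extract irradiated and untreated cells with mild detergent, digest the pellets with micrococcal nuclease, and immunoblot all fractions. Your images cannot replace this step, because PIP2 mutants reach chromatin and protect cells without forming foci.

From the doses leaving 37% survival, calculate lost rescue as (wild type − construct)/(wild type − empty cassette). If the substitution depletes chromatin-bound protein and costs more rescue than the truncation, report the truncation relative to the PIP2 mutant. Treat this as approximate, since other regulatory sites are also deleted. The discrepancy is known from viability assays, so establish its size with your readout.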